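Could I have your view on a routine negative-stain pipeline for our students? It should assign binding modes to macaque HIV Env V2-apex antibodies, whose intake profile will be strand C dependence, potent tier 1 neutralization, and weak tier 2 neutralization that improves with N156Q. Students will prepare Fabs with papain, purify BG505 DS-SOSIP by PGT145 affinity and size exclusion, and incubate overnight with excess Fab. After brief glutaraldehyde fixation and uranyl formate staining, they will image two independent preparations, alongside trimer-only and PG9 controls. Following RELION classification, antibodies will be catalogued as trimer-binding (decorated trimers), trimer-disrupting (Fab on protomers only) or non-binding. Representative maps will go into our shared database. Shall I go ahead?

Your intake profile says something about which form of Env these antibodies recognise. Potent tier 1 neutralization, with weak tier 2 activity that improves on removing the N156 glycan, suggests a strand C epitope that is exposed on open or loosened apices and hidden on closed ones. PG9 behaves differently, favouring the closed apex and using the nearby glycans as contacts.

The routine handling worries me little. Papain digestion sacrifices avidity, but excess Fab and overnight incubation partly compensate. Glutaraldehyde is added after binding, so it should mainly preserve complexes. The trimer-only sample will reveal dissociation caused by incubation or staining, and PG9 will show that students can resolve an apex-bound Fab.

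The antigen is the more serious concern. BG505 is a tier 2 Env with N156 intact, the DS disulfide further restrains opening, and PGT145 purification selects for closed apices. An antibody that needs transient opening to bind, and perhaps then pulls the trimer apart, may never gain access. It might also simply fail to recognise the BG505 strand C sequence. Either way, students would see intact, bare trimers in both preparations, with an excellent PG9 control. Real binders and disruptors could thus enter the database as non-binding, and your intake criteria enrich for exactly those antibodies.

I would make two changes before starting. First, image each Fab in parallel with a more permissive SOSIP lacking DS, matched to a virus it neutralizes, such as a sensitive N156Q variant. Purify this without apex selection, for example on 2G12 or lectin, and give it its own trimer-only control. Second, record each category against the construct tested, describing bare DS-SOSIP as no detectable binding to that closed trimer. I am fairly confident that the current pipeline risks systematic false negatives, though less sure how many of those antibodies would prove to disrupt trimers.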